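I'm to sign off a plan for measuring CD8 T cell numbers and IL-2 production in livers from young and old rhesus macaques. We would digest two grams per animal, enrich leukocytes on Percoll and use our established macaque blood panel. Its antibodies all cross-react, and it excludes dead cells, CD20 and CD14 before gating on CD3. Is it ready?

The panel's rules for identity were established in one place and will be applied in another. Good binding doesn't tell me which cells carry a marker in a tissue that the validation never covered. The G42 mouse line labels fast-firing inhibitory neurons in neocortex, yet picks out a different, slower population in olfactory cortex.

My equivalent is CD14. In human liver, it can appear on genuine CD8 T cells, apparently transferred from myeloid cells, and those T cells are unusually strong cytokine producers. If macaques are similar, we'd understate numbers and IL-2, perhaps unequally between animals. That is only a suspicion, and even the human findings vary between labs.

I'll ask for a pilot with CD14 in its own channel, using fresh liver and paired blood from both ages. We'll block Fc receptors, gate strict singlet CD3-positive CD8-positive lymphocytes, then read CD14 against a fluorescence-minus-one control. True positives should match other T cells in size, CD45 and T-cell receptor staining. Any that do will stay in our totals.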